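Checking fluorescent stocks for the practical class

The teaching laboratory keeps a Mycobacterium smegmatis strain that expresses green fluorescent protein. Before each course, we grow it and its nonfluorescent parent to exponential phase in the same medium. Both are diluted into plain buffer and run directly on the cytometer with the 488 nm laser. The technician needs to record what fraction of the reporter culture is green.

Use an ordinary threshold set on the parent strain. A blank control can mislead in calcein and Sytox viability assays, where intact cells acquire some green background from the dye and the boundary must enclose the stained live population. These samples receive no dye, so the parent already shows the background that a negative cell will have.

1. Acquire both cultures with identical settings, because a threshold only transfers between samples measured on the same scale.
2. Apply the same scatter gate to both and exclude obvious aggregates, because one bright cell can make a whole clump appear positive.
3. Put the green threshold just above the parent population, for example at its 99.5th percentile. This allows for natural autofluorescence.
4. Divide the reporter events above that threshold by all gated reporter events and multiply by 100. This gives the percentage for the stock record.
5. Leave the threshold in place if some reporter cells are dim. Raising it to allow for dye background would discard real, weak expression.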